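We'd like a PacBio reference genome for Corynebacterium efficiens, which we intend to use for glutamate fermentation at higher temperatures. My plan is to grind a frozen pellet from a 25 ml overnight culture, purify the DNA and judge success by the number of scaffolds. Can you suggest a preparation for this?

Grinding risks shearing, so start with a Zymolyase recipe that gives single-scaffold DNA from C. glutamicum BRC-JBEI 1.1.2, despite its lack of yeast glucan. Resuspend your pellet in 2 ml containing 30 units of Zymolyase 100T, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Allow 30 minutes at 50°C, then 3 hours at 37°C, before phenol-chloroform extraction and isopropanol precipitation. Because your species differs, test one pellet, and proceed if it yields ample DNA around 20 kb.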